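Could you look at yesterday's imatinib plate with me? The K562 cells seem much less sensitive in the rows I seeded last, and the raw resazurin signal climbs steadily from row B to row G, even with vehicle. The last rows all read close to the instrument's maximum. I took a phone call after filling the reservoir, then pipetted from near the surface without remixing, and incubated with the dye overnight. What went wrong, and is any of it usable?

The cells most likely settled during your call. Early rows got the depleted top layer, and later rows got denser suspension as the level fell. Overnight resazurin then saturated the crowded wells, hiding inhibition and making them look resistant.

I wouldn't report IC50s from this plate. Early rows may give a rough guide if each has its own vehicle wells and reads well below the plateau. Rereading at lower gain helps only if the detector saturated, and won't fix exhausted dye. A look at the vehicle wells under the microscope should confirm the density gradient.

Next time, seed about 5,000 cells per well, remix before every row, treat for 48 to 72 hours and read after two to four hours with dye. Include a twofold cell dilution series to check linearity.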